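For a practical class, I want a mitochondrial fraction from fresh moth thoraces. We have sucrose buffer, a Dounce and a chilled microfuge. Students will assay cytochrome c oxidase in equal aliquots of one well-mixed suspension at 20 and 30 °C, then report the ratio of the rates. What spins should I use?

Best answer: Any schedule groups particles by how they sink, so an apparently single fraction may be a mixture. It is rather like two similarly sized plasmids forming one gel band and being counted once. In moth thorax, much nuclear DNA does get past 1,000 × g, which is why people sequencing mitochondrial DNA discard an intermediate pellet.

For that overlap to distort an answer, though, the extra material must contribute to what is measured. Nuclear DNA takes up sequencing reads, but it has no cytochrome c oxidase activity. Your students will also divide two rates from the same suspension, so its purity drops out.

Use the ordinary two spins, each for 10 minutes at 4 °C. Clear at 1,000 × g, pellet the supernatant at about 10,000 × g, and resuspend that pellet for the class.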